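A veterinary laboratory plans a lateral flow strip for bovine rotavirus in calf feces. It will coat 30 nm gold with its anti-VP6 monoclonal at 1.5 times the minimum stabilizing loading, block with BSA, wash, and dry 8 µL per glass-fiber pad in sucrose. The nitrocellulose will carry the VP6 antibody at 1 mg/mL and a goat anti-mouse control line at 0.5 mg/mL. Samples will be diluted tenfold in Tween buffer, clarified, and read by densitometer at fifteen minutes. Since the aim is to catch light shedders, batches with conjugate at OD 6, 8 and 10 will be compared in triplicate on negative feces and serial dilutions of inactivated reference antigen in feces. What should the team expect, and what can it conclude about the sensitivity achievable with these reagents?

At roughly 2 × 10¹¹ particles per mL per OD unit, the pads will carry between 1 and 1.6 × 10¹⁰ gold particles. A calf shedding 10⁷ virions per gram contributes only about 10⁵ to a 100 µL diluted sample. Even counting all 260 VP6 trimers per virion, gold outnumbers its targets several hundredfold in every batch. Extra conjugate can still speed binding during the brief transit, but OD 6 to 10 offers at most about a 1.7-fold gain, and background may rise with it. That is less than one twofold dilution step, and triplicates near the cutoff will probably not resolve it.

Could that excess also take signal away? The gold and the test line carry the same monoclonal, and the gold meets the antigen first. VP6 repeats its epitope, but capture requires some copies to remain accessible on arrival. With so much detector, scarce antigen could become covered and flow past, while the control line stays strong. Faster labeling and masking pull in opposite directions, so the balance may differ between assays and laboratories and has to be measured here.

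The three batches may therefore look alike, or their lines may fade as OD rises. Neither result would establish the achievable sensitivity, because all three could lie above the optimum.

The team should cross OD 0.5, 1, 2, 4, 6 and 10 with coatings at 0.5, 1 and 1.5 times the stabilizing minimum, discarding any conjugate that aggregates. It should choose the condition giving the strongest weak-positive line with clean negative feces, then measure its detection limit by serial dilution. That limit will apply to this format and reference antigen.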